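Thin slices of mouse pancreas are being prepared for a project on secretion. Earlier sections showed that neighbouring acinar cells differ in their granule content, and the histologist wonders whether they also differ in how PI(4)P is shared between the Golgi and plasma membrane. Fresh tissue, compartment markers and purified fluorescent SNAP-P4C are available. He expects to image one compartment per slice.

Which pools appear depends on the detecting reagent: antibodies need separate detergents, whereas SNAP-P4C shows surface, Golgi and endosomes together with saponin. Since sharing is a property of individual cells, and separate slices lose that pairing, one slice should supply both measurements.

Quench tissue fixed in warm 4% paraformaldehyde and 0.2% glutaraldehyde. Give it 500 nM probe with 0.5% saponin and 5% BSA on ice for 45–60 minutes before washing and post-fixing. Compare background-subtracted compartment means within cells. Support comes mainly from HeLa images, so confirm the pancreatic pools with PI4-kinase inhibitors.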